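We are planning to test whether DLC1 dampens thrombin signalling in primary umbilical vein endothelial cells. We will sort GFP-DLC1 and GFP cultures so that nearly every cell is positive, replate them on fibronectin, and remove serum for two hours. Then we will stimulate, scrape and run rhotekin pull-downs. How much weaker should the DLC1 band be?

Best answer: The usual worry would be untransfected cells swamping the signal, but your sorting deals with that.

There is still mixing within each cell, because scraping puts all its regions into one tube. When distinct components contribute to a single estimate, those that dominate can hide what another is doing. Movement researchers meet this when they estimate error correction from a complete session: big mistakes made while learning the task drag down the rate, obscuring the later, steady behaviour.

Your obscured component is Rho at the membrane facing the substrate, and the rest of the cell dominates the band. It may be no weaker at all, which would tempt you to report a false negative.

What is known about this system is that DLC1 can essentially eliminate the basal response to thrombin while total RhoA-GTP climbs normally. Measure that pool with dT-2xrGBD, a relocation sensor for endogenous active Rho. It moves without brightening, so use total internal reflection fluorescence (TIRF) on coated glass. Keep sensor expression low, include catalytically dead DLC1, and take frames every 10 seconds. About 2 minutes after thrombin, expect GFP controls to be roughly 50% above their own baseline and DLC1 cells to be near theirs. That size is only a rough guide, so run a pilot to set your numbers.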